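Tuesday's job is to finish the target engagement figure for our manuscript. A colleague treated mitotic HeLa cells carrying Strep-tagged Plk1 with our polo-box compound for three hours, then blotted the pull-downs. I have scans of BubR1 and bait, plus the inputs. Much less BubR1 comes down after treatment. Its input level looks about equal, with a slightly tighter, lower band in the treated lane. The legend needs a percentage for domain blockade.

That lower input band catches my attention, because it suggests BubR1 has lost phosphorylation. Its docking needs Cdk1, and suppressing Plk1 probably drags Cdk1 down too. Something like half the signal could go that way, even under nocodazole and okadaic acid, so my percentage would be inflated.

I will switch the figure to PBIP1/CENP-U, which relies on Plk1 for priming. I need to resolve its upper, phosphorylated band, subtract background and express it per unit of recovered bait. One minus the treated-to-vehicle ratio gives apparent blockade. If that upper band also fades in the input, three hours is too long or the dose too high.

The figure also needs a contact-site mutant that ignores our compound but still binds phosphopeptide, with both properties confirmed in vitro. PBIP1 should stay on that bait while leaving wild type. The mutant could maintain priming itself, so it cannot replace my input check.

Reports from other labs conflict, so I will test my suspicion: BubR1 leaving a fully resistant bait would demonstrate indirect or off-target loss here.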